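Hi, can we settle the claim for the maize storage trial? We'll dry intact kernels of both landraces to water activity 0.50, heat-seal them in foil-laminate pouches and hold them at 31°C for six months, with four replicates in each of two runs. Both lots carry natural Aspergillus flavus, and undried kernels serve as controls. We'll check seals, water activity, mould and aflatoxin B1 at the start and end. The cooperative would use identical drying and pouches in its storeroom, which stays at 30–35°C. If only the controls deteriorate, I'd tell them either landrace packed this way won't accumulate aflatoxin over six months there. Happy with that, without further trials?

At a water activity of 0.50, the kernels are far below the roughly 0.80 that Aspergillus flavus needs to grow, and toxin production needs slightly wetter conditions still. Spores may survive, but the claim holds as long as the grain stays dry. So what could make it wetter in the storeroom than in the trial?

Temperature is the obvious difference, since you test at 31°C and the room reaches 35°C. Warming sealed grain by four degrees raises its water activity by a few hundredths at most, against a margin of about 0.30. A separate 35°C arm would test grain that is still much too dry for the fungus.

Could daily swings cause condensation that a steady incubator would miss? Air at 35°C and 50% relative humidity has a dew point near 23°C. In a room that stays at or above 30°C, the pouch walls never approach that, and moisture migration across five degrees should leave even the coolest kernels too dry for growth.

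What about water getting in? Sound foil laminate passes very little vapour, and your final seal and water activity checks will reveal any meaningful leakage over the full storage period. Insects can generate damp pockets, but dry, intact kernels in airtight packs are a poor habitat. The cooperative will also use identical drying and pouches, so you are not extrapolating to a weaker method.

Might the trial look successful for the wrong reason? Both lots carry the fungus, and deteriorating controls would show that this grain spoils when moisture allows. Measuring aflatoxin B1 at both ends separates new toxin from any already present, and your claim concerns only accumulation. Both landraces are tested directly, with replication across two runs, and the expected result rests on a well-understood limit to fungal growth.

Yes, I'm happy with that. If only the controls deteriorate, tell the cooperative that either landrace, dried and sealed this way, won't accumulate aflatoxin over six months in that storeroom. No further trials are needed.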